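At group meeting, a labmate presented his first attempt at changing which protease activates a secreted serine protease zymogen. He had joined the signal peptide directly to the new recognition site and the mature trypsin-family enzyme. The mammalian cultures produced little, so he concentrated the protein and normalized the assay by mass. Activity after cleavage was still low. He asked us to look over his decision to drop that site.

Activity per milligram reflects both how well a site is cut and how much of the protein can become active enzyme. Normalizing by mass cannot separate the two. His construct lacks trypsinogen's acidic enterokinase propeptide, and omitting it can reduce expression and cost most or all of the activity, even with a good site. His poor harvest is a further reason to suspect the scaffold.

He should put that propeptide between the signal peptide and the new site, leaving the site positioned so that cleavage releases the exact mature N-terminus. Any tag belongs at the C-terminus. He should then express both designs in parallel, follow each to its plateau alongside an untreated control, and report yield and specific activity as separate numbers. If the rebuild recovers, the site stays, and any further candidates go into that scaffold.

The benefit is known for very few constructs and its mechanism is unsettled, so the paired test matters. The rebuilt zymogen will also respond to enterokinase and cannot be used where that enzyme is present.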